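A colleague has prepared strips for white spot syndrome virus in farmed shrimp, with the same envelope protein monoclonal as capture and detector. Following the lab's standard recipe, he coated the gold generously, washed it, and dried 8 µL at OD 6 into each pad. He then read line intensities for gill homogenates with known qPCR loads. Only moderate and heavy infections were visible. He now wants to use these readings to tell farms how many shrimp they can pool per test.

The usual calculation divides a lightly infected animal's viral concentration by the strip's detection limit to get the largest pool. Its flaw here is that the limit comes from an untested conjugate dose, which may itself be suppressing the signal.

With one monoclonal in both roles, the detector can apparently cover the virus's epitopes before it reaches the capture line. Either dense coating or abundant gold can have this effect, even after washing and on a virus with many epitope copies. Pooling produces the weak samples that should suffer most.

Cutting the dose blindly is no safer. Some strips perform best around OD 0.5, while others gain signal until background stops them at OD 4–6. Support for masking is narrow and labs report different trends, so he needs to check his own assay.

1. Add graded amounts of antibody to OD 1 gold and challenge with salt. Record the smallest amount that preserves the unaggregated A540/A620 ratio of about 3.
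2. Make conjugates at half, one, one and a half, and two times that amount. Block and wash them, and examine their spectra for aggregation.
3. Pair every loading with OD 0.5, 1, 2, 4, 6 and 8 at 8 µL per pad. This joint comparison matters most. Add loadings if necessary so that his present recipe has neighbors on both sides.
4. Run uninfected, weakly positive and strongly positive gill homogenates at least in duplicate, and chart signal and background across the grid.
5. Pick the stable condition with the strongest weak-sample line and clean blanks. Expand the grid if the winner is on its border.
6. If more signal is needed, try additional capture antibody or a different running buffer.
7. Measure old and new detection limits with replicated serial dilutions in negative homogenate.

He can then calculate pool size from the new limit and confirm it by repeatedly testing one lightly infected shrimp pooled with uninfected ones.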